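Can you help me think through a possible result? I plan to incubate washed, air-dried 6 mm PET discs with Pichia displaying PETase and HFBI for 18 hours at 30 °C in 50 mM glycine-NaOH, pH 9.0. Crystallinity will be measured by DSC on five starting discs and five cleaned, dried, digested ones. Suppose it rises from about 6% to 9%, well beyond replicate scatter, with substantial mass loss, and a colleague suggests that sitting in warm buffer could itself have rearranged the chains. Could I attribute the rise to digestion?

The deciding detail is how far 30 °C lies below PET's glass transition, which is roughly 70–80 °C when dry and perhaps 60–65 °C when saturated with water. Crystallisation requires chain segments to move and pack into register. Your discs sit some 30 degrees below even the wet transition, so their bulk stays glassy, and 18 hours is far too short for appreciable crystallisation. Your colleague's suggestion would carry weight near 60–70 °C. Here, slight physical ageing might alter the small relaxation peak at the glass transition, but it would not add three points of crystallinity. Hydrolysis by pH 9 buffer alone is also negligible over this time.

Digestion readily explains the direction of change, because PETase attacks amorphous chains much faster than crystalline ones and leaves the residue enriched in crystals. As a rough illustration, 100 mg of starting material contains 6 mg of crystalline PET. If all of that survives, it makes up 9% when about 67 mg remains. Selective removal alone would therefore account for the whole rise at about one-third mass loss, a figure you can compare with your weighings.

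So yes, with substantial mass loss and a rise well beyond scatter, you can attribute the change to digestion. Report it as an increased crystalline fraction in the remaining PET, consistent with preferential hydrolysis of amorphous material, and give the mass loss alongside.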